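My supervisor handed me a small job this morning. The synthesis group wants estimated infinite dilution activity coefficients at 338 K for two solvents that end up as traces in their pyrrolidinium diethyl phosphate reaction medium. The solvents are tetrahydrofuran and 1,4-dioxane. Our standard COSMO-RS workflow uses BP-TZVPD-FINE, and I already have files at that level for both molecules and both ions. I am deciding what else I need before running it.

I would hesitate if hydrocarbons were involved. In diethyl phosphates, FINE exaggerates alkane values roughly ten times, while the cheapest option, BP-SVP-AM1, gets nearest, undershooting less than BP-TZVP. Then I would compare all three by family.

But both my solutes are cyclic ethers, which, like alcohols and ketones, are where FINE works best. I will run our workflow unchanged, making sure that results for separate ions are halved exactly once. Since accuracy varies from one lab's report to another, I will check against a measured ether value when passing the numbers on.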